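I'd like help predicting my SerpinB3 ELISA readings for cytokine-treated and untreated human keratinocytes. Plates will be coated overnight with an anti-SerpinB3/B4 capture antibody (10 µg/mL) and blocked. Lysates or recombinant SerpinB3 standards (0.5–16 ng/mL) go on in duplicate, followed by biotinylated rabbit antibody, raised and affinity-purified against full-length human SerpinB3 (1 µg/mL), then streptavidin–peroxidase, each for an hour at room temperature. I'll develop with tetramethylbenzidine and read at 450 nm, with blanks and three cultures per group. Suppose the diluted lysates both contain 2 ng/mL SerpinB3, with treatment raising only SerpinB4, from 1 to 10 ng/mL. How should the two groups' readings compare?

The capture antibody retains both proteins, so selectivity depends entirely on the detector. SerpinB3 and SerpinB4 are about 92% identical, with differences concentrated in the reactive-site loop. A polyclonal antibody raised against full-length SerpinB3 will recognise many shared epitopes, and affinity purification on that same protein retains those antibodies. Substantial cross-reaction is therefore expected.

If SerpinB4 gives a fraction f of the SerpinB3 response, untreated lysate reads as 2 + f ng/mL and treated lysate as 2 + 10f. Even 10% cross-reactivity gives 2.1 versus 3.0 ng/mL. A rough but more realistic f of 0.5 to 1 gives 2.5 to 3 versus 7 to 12 ng/mL.

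SerpinB4 could also compete for capture sites, but a 10 µg/mL coating should have ample capacity for 12 ng/mL total antigen, which lies within the standard range.

The treated group should therefore read roughly three to four times higher in apparent SerpinB3, despite identical true concentrations. The raw absorbance ratio may be somewhat smaller because of background and curvature. Recombinant SerpinB4 run alone would establish f, and measuring SerpinB3 itself requires a detector validated to discriminate between the two.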